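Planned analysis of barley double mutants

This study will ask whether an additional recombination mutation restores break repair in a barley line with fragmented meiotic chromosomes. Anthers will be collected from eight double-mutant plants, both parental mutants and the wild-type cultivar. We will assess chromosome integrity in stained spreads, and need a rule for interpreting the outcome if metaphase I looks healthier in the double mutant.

Repair will be judged at anaphase II, after sister separation. In Arabidopsis mnd1 dmc1 males, a large minority of meiosis I cells appear intact, yet nearly all second-division cells are fragmented. Whether barley shares this gap is not established.

Within each plant, including controls, we will compare the fraction of fragmented cells at metaphase I to anaphase I with that at anaphase II. A clear increase means first-division scoring overstates rescue. We will claim restoration only if breaks form and anaphase II lacks both fragments and chromatid links.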